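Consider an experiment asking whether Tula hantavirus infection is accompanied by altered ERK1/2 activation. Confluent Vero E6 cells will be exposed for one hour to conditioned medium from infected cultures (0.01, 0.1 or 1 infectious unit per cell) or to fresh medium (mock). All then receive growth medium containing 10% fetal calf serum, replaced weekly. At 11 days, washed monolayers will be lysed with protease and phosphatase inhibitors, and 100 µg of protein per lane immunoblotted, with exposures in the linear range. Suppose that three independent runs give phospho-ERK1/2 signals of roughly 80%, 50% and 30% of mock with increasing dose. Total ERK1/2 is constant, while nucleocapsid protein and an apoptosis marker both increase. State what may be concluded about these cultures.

The mock receives fresh medium, whereas the inoculum also carries whatever the producer cells secreted or shed, and that material increases with virus dose. Could it, rather than infection, explain the lower phospho-ERK1/2? A one-hour exposure would have to leave a large, graded suppression 11 days later, despite incubation in 10% serum and a further medium change. ERK responses to a brief pulse of soluble factors generally fade within hours, while viral antigen is still present at harvest. Carryover is therefore an implausible explanation, and the shared feeding schedule gives every group the same time since its last serum stimulation.

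Tula virus infection of these cultures is accompanied by a reproducible, dose-dependent decrease in ERK1/2 activation at day 11. Phosphorylation falls by roughly 20%, 50% and 70% at input doses of 0.01, 0.1 and 1 infectious unit per cell. Because total ERK1/2 is constant, loading is equal and exposures are linear, this means that a smaller fraction of the kinase is in its phosphorylated, active form.

The measurement describes the average across the attached cells, and it does not establish whether reduced ERK signalling promotes apoptosis or follows from it. It does answer the question posed: cultures given more virus contain more nucleocapsid protein, have less active ERK1/2 and show more of the apoptosis marker.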